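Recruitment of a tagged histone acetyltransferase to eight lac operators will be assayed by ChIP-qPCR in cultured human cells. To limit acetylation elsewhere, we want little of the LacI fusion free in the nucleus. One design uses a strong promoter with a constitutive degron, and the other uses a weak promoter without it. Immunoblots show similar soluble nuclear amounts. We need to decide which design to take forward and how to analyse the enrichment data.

Operator enrichment will be measured for both designs, because matched immunoblots do not establish matched occupancy. A tethered fusion that is degraded leaves an empty site, making Kd,app = (koff + kdeg)/kon. For a slowly dissociating anchor such as LacI, degradation can become the main route off DNA. The weak-promoter design is therefore preferred.

We will prepare an expression series for each design and immunoprecipitate through the same tag, with untagged cells as a control. Operator recovery relative to input will be normalised to an operator-free locus and plotted against soluble nuclear protein, separately for each fusion. We will compare enrichment at equal protein levels and adopt the lowest stable-protein expression that approaches the plateau. ChIP values will be treated as relative occupancy only.

An order-of-magnitude penalty is possible, although that expectation comes from imaging one degron in yeast, and the tag itself may impair binding. We will report the observed ratio without predicting it from half-life. Little difference is expected if both designs saturate or dissociation far outpaces degradation.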